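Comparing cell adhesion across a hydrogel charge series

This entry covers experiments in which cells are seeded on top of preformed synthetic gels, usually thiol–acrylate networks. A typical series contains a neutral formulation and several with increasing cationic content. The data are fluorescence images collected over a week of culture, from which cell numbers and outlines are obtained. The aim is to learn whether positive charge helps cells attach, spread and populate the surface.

Most people would purify the prepolymers, cast the gels, rinse them and add cells. That routine can make charge seem essential when it is dispensable. Leftover solvent or free polymer probably interferes with attachment, and strong charge offsets the interference. Neutral and weakly charged gels may therefore carry several times fewer cells than they could.

1. Assign every formulation, including the neutral one, to rinsed and dialyzed arms. Time the casting for a shared seeding day, so both receive the same cells.
2. Dialyze the finished discs for several days in plenty of water, replaced daily. This is the decisive step. Do not assume one night suffices, and lengthen the soak until neutral counts level off.
3. Disinfect the dialyzed discs in 70% ethanol for one hour. Treat an extra undialyzed set likewise to reveal any extraction by ethanol.
4. Wash everything three times in sterile PBS and hold in medium at 37°C for one hour, to clear ethanol and equilibrate the gels.
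5. Measure stiffness and swelling in PBS again, because soaking can hydrolyze ester crosslinks.
6. Seed with tissue culture plastic controls to confirm cell health. Count within a few hours to distinguish attachment from growth.
7. Record live density, spread area and circularity (4π × area/perimeter²) on days 3 and 7. Cells can remain round despite good counts. Scarce dead cells prove little, since unattached cells are washed off.
8. Compute the cationic-to-neutral density ratio per treatment, and run a two-way ANOVA on biological replicates for the charge-by-purification interaction. A ratio that drops toward one through gains on neutral gels shows that a cationic network is unnecessary.

Without both arms, limit any claim to the gels as prepared. The residue explanation remains unproven, and other cell types or serum-free cultures may still need adhesive motifs. Never apply this procedure to gels containing encapsulated cells.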